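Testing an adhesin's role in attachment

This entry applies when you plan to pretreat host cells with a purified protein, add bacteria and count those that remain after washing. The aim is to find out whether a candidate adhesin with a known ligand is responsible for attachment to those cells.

1. Obtain another adhesin's domain that shares the ligand. On healthy corneocytes, ClfB's domain reduces FnBPB-mediated adherence of at least one ClfB-negative S. aureus strain, while FnBPB's own shows no detectable block. Other systems need checking.
2. Choose bacteria lacking that second adhesin, so inhibition cannot reflect blocking it.
3. Compare both domains and a nonbinding control, each at 6 µM, with untreated cells. Use the same donor, because donors vary.
4. Confirm that the control changes nothing, to exclude nonspecific effects.
5. Keep the candidate's domain if it inhibits without clumps. Otherwise, draw no conclusion from it and use the alternative if that inhibits.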